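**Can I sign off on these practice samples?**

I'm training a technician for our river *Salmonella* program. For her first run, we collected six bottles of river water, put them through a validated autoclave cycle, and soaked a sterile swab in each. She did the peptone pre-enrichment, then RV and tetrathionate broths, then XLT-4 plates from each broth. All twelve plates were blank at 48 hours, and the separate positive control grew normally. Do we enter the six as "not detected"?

Enter all six as "not detected" and label them as training blanks. With untreated river water, two negative broths would be insufficient, because living *Salmonella* can fail to come through either one and yet grow from pre-enrichment plated directly on XLT-4. Your water was autoclaved before the swabs went in, which left no surviving river cells for the broths to lose. Empty plates are the expected outcome, and the positive control behaved properly. You can sign off on this run without any additional plating.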